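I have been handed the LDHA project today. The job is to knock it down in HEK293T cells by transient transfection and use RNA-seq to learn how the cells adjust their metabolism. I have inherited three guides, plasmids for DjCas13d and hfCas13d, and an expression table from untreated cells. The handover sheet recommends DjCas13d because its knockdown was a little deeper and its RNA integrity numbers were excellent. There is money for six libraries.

Before accepting that recommendation, I need to know how much LDHA RNA these cells make. Once Cas13d binds its target, it also cuts bystander RNAs, and more target means more active enzyme. With an abundant target, DjCas13d can push hundreds of genes up or down without visibly harming rRNA. I could easily mistake that for metabolic adaptation. The non-targeting control would not rescue me, because its enzyme stays inactive, and extra replicates would only make the artifact more significant.

First, I will rank LDHA in the expression table. I will treat the top 5% as risky, remembering that there is no established safe cutoff. A glycolytic enzyme like this will almost certainly qualify.

Second, assuming it does, I will take hfCas13d and accept losing a few points of knockdown. This is the decision that matters most, since it usually brings similar depletion with far fewer changed genes. If depletion is poor, I will try the other guides. Using less DjCas13d is no safeguard, because even modest knockdown can come with distortion.

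Third, I will test this in our cells, since labs disagree and the evidence covers few targets. I will co-express an untargeted mCherry and, at 24 to 48 hours, calculate each enzyme's ratio of signal with the LDHA guide to signal with the non-targeting guide. A ratio repeatedly below one is a warning, as are extra bands below 28S rRNA. A normal ratio will not prove specificity.

Fourth, I will spend all six libraries on hfCas13d, three targeting and three non-targeting.

Finally, I will see whether mCherry or Cas13d reads dropped in the targeted samples. I will confirm the main hits with CRISPR interference, because even hfCas13d can cut bystanders when a target is extremely abundant.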